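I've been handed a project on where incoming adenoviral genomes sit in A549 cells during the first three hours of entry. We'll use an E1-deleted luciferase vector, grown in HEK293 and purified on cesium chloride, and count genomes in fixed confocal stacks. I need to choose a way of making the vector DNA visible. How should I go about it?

Two cell lines are involved, and the one I'll photograph isn't the one that makes the DNA. A label supplied in the medium must pass through the metabolism of whichever cell does the making. Its good record in the cell used afterwards is irrelevant.

Ethynyl-deoxycytidine (EdC) is tempting because it works in A549. But my genomes are made in HEK293, where EdC labeling fails although the vector replicates, probably at the kinase step. I'd expect almost no labeled particles, and could misread blank target cells as failed entry. Opening capsids wouldn't expose a tag that was never there.

I'll therefore give the HEK293 cells 5-vinyl-2′-deoxyuridine (VdU), from 4 hours after infection until harvest. First comes a coverslip titration up to 50 µM in those same cells, checking that replication compartments stain and comparing infectious yield with unlabeled cultures. Standard tetrazine dyes won't show VdU, so fixed samples will get the intercalating acridine orange–6-methyl-tetrazine, freshly made at 50 µM, for 4 hours at 37°C. Before counting anything in A549, I'll measure what fraction of hexon-positive particles stain above identically treated unlabeled ones.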